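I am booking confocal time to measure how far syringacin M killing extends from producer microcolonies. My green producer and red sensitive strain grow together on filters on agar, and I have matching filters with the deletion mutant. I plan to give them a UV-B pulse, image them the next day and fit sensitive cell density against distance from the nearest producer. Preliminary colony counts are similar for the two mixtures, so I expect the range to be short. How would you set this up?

Establish killing before measuring its range. Even after UV, the bacteriocin probably stays within producers, leaving no zone to map. Grow the mixed filters for 16 hours, then release it by drying them for 4 hours in a sealed chamber over saturated MgCl₂. Return them unrinsed to fresh King's B with a 1 mM CaCl₂ soft overlay until 48 hours after spotting. Image once log10(sensitive CFU with mutant / sensitive CFU with producer) is positive, using dried mutant filters as your baseline. Pilot this first, as the evidence covers just one strain pair.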